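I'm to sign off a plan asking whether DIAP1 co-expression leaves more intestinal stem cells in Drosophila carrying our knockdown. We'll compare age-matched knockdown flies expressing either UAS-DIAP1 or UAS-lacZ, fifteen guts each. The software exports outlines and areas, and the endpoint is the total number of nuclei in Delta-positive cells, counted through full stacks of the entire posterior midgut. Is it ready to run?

An extra transgene might dilute GAL4 and weaken the knockdown, but lacZ balances the number of constructs. What catches my eye is that the treatment could change cell size, and any readout that grows with size would then favour one group unfairly. DIAP1 alone can enlarge these cells, and larger cells are more convoluted in all genotypes. That's why claims of persistent enlargement need a DIAP1-only baseline, and shape claims need cells of comparable area.

For that to hurt me, size must enter my endpoint. It would if I scored fluorescent area or outline shape. But a stem cell contributes one nucleus however broad it becomes, and counting the whole region means that none gets pushed out of view. Enlargement may well happen without altering the answer to our question.

I'll approve the plan as written, set up both crosses, and compare total counts with guts as replicates, including cells of every size.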